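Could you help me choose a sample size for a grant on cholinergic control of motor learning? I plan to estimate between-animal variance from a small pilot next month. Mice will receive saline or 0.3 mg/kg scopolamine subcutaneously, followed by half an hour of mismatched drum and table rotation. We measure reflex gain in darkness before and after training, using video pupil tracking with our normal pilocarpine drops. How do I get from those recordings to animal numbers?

Secure the tracking first, or your variance may largely reflect oversized pupils. Scopolamine blocks the receptors through which pilocarpine constricts them. Supplement it with brimonidine 0.2%/timolol 0.5% to lessen the opposing adrenergic pull, treating both arms identically at every session, baselines included. This remedy lacks comparative pupil measurements, so confirm beforehand that your lowest workable dose keeps mice trackable and alert through the final test. Then estimate the standard deviation, s, of gain changes. Detecting a difference d takes roughly 16s²/d² mice per arm, at 80% power and two-sided 5% significance.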